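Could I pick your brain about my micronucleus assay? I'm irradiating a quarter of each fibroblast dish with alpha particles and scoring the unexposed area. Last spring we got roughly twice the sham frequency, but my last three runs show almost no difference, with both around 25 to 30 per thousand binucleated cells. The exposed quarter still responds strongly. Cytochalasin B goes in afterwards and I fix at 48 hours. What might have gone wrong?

My best bet is that something in the cultures has changed since spring, especially the serum or the cell density. The strong response in the exposed quarter suggests that the source and assay are working.

First, look up last spring's raw sham counts. Your 25 to 30 per thousand is on the high side for young fibroblasts. If shams used to be 10 to 15, a raised background may be hiding the effect. If they were the same, you've lost the signal itself.

- If the background has risen, suspect older or stressed cells. Thaw an early vial, test for mycoplasma, and check attachment if you use Mylar bases.
- If the signal has gone, check whether the serum lot changed, as bystander responses can depend on it. Compare with any remaining spring serum, or screen two or three lots. Check for added pyruvate in the medium too, since it scavenges peroxide.
- The cells may be less confluent at exposure, reducing gap junction signalling. Match spring's density and feeding schedule, and check coupling by scrape loading with Lucifer yellow.
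- If cytochalasin B now goes in with a medium change, you may be discarding the signal. Add it from a concentrated stock to the existing medium.
- Scoring may have drifted. Recount coded spring and recent slides together, including the binucleated fraction. This needs no new cells, so do it first.

For the next run, I'd compare current and freshly thawed cells in old and current serum, each with its own sham. Score at least 2,000 binucleated cells per condition across replicate dishes, since a count of 25 carries sampling noise of about five either way.

If that doesn't restore it, irradiate fully confluent cultures, hold them for a few hours, then replate the unexposed region at lower density for the cytochalasin block. Also check the mask with CR-39 or unlaminated radiochromic film, particularly if it has changed, because stray alphas could have inflated the spring result.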